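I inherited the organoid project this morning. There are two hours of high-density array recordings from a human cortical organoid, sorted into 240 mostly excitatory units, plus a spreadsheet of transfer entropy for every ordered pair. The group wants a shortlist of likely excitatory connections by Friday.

I can't just sort that spreadsheet. Transfer entropy also rewards spikes that predict silence, so many leaders could be anticorrelated and mostly unconnected. I'll split the high scores by the sign of their lagged correlation and retain the positives. If negatives are common, that could multiply my yield at fixed precision, outdoing background correction.

Timing needs settling first, because the wrong lag can turn real synapses negative. If spikes are precisely timed and delays vary, I'll scan at about 1 ms and take each sign at the cross-correlation peak. That pairing is unvalidated, so I'll simulate it.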